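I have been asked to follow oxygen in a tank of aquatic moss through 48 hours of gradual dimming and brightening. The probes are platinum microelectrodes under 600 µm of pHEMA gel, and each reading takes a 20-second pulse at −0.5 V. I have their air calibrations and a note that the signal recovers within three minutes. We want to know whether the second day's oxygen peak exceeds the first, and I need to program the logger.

Three minutes is tempting, but that only tells me when oxygen has diffused back. Under thick pHEMA, repeated pulsing can itself enlarge the current. I would be applying 480 pulses between peaks, enough to make the second look tens of percent higher with no help from the moss.

So I need a cap on pulses. The minimum interval is kT/E, where k is percentage gain per pulse, T is duration and E is acceptable percentage drift. Taking k as 0.1, T as 2,880 minutes and E as 5 gives 58 minutes. I will read hourly, which sacrifices little because this gel needs over half an hour to follow a change.

That k rests on little evidence, so I will first hold three probes on this schedule for 48 hours in air-saturated, protein-free buffer at fixed temperature. Their percentage gain divided by the pulse count gives my own value. If it is larger, I will space the readings further apart. Either way, I should not claim a difference between peaks that is no bigger than the drift.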